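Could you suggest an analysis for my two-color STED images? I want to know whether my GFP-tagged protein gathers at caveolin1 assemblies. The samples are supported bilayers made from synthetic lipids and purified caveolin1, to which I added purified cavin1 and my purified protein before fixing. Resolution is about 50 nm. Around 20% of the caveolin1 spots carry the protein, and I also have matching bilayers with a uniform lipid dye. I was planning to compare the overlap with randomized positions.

Your planned comparison is appropriate. In cells, overlap this low would be ambiguous, because caveolae often sit against clathrin coats. A protein on the coat's rim can then look caveolar and pass both randomization and membrane controls, so one would add clathrin as a third color. Your bilayers are built from defined components and contain no clathrin, which makes two colors enough.

1. Detect the caveolin1 spots within intact areas of bilayer.
2. Score each spot as positive if it has above-background candidate signal within about 75 nm of its center, and divide positives by total spots.
3. Randomize candidate positions repeatedly within the same areas to estimate chance overlap.
4. Check the lipid dye for enrichment at the spots, which would reveal extra membrane there.
5. Average about 100 aligned spots and compare radial profiles. Look at single spots too, since averaging weakens a subset's signal.

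If enrichment exceeds both controls across independent preparations, report association with a subset of caveolin1 assemblies. These labels do not establish that the assemblies are curved.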